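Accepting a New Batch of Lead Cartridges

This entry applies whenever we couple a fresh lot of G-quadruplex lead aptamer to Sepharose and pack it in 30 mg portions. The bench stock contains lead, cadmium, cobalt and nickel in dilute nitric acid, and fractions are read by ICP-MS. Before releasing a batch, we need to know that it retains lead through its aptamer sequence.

1. Make 5 mM MgCl₂ (hexahydrate, 1.02 g/L), pH 6.0. This choice matters most. Never substitute dilute buffer or NaCl, in which even the wrong DNA retains lead and a faulty batch could look good. Retest any additive, as magnesium-containing mixtures can fail too.
2. Set up a poly-T cartridge beside the new one to reveal background retention.
3. Flush both with 5 mL of medium to displace storage solution and EDTA. Keep solutions at 4 °C through step 5, since warmer operation is untested.
4. Apply 30 ng of each metal in 1 mL of medium, first correcting the pH for the acidic stock.
5. Rinse with 5 mL of medium, because shorter rinses narrow the gap between cartridges.
6. Collect three 250 µL elutions in room-temperature 1 mM EDTA, pH 6.0. Let each stand for seven minutes, as lead dissociates slowly.
7. Calculate each metal's recovery in every fraction as 100 × concentration × volume / mass loaded. Good batches elute roughly 80% of the lead and under 15% of the others, with poly-T giving roughly 10% of the lead.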